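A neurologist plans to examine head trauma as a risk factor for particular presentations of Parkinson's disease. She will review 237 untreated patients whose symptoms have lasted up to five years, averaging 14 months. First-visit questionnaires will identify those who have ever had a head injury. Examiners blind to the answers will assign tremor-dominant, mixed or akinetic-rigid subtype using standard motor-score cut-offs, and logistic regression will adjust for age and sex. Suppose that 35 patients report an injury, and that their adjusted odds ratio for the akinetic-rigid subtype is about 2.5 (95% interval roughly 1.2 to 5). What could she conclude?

The subtype score reflects tremor relative to slowness and rigidity, so either less tremor or more stiffness can produce an akinetic-rigid label. Medication cannot distort it here, and blinding protects the examination.

If trauma had no effect, an association could still appear because emerging slowness causes falls. As a rough illustration, if 40% of uninjured patients are akinetic-rigid, the odds ratio implies about 22 of the 35 injured patients are too. Explaining this entirely would require about 13 of those injuries to be caused by disease, affecting one in eight akinetic-rigid patients. That is unlikely with symptoms averaging 14 months, since injurious falls usually come later and lifetime histories cover decades. A few early or prodromal falls could still inflate the estimate, and dating the injuries would help check this.

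She could conclude that, among early untreated patients, reported head injury is associated with about 2.5 times the odds of akinetic-rigid presentation, adjusted for age and sex, although the size is imprecise. Reverse causation is unlikely to be the main explanation. The result does not establish causation or, since everyone studied has Parkinson's disease, show that trauma raises the risk of developing it.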